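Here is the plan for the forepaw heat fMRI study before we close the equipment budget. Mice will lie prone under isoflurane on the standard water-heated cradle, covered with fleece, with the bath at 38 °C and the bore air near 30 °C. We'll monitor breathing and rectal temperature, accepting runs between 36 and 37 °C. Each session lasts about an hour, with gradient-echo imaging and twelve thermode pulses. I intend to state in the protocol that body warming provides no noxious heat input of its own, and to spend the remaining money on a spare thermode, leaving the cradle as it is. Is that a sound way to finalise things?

The claim depends on how hot the skin can get from the warming system, so I'd start with the hottest source. The bath is at 38 °C, and the water will cool somewhat on its way to the cradle. Heat nociceptors in healthy skin generally begin responding at around 40 to 43 °C or above. A passive surface fed by that water cannot drive the skin into this range.

Rectal temperature alone can conceal a hot contact surface, particularly when a feedback controller drives an electric pad or air blower hard to rescue a cold animal. Here the bath temperature caps the surface temperature, and the bore air is only about 30 °C. The fleece slows heat loss, but any resulting build-up of metabolic heat would appear in the rectal reading and take the run outside your accepted range.

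Next I'd consider the scanner. Gradient-echo imaging normally deposits little radiofrequency power, so meaningful extra heating is unlikely with ordinary coil and lead placement. Prolonged contact and pressure can lower the margin for skin injury, but an hour at no more than 38 °C under a mouse's own weight is mild exposure.

That leaves sensitisation. Inflamed skin can respond to otherwise innocuous warmth, but you describe no inflammatory or neuropathic model. Twelve pulses might sensitise the stimulated patch, though that is a matter of thermode dosing and would not justify altering the cradle. The warming will engage innocuous temperature pathways, but it is steady, and your statement only excludes noxious input.

Yes, I think this is sound, and I'm confident for healthy mice under the conditions you describe. Keep the statement, leave the cradle as it is and buy the spare thermode.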